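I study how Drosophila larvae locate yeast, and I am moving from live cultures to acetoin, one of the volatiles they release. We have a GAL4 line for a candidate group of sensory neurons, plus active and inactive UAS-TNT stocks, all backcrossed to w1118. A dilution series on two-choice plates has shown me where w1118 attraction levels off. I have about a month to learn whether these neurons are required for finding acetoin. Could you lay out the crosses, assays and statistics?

Your most important decision is the dose, and the w1118 curve cannot settle it. The active TNT strain can be poorly attracted without any GAL4, even where wild-type attraction is maximal. Comparing only active and inactive TNT under your driver could therefore inflate an effect or create one. Leaky expression and insertion effects are possible, unproven explanations. An inactive protein cannot mimic the first, and backcrossing does not remove the second. The evidence is narrow, so measure the bias for acetoin in your own stocks.

1. Cross each TNT stock to the driver and to w1118. This gives driver with active (DA), driver with inactive (DI), active alone (A) and inactive alone (I).

2. Test DI, A and I at several concentrations, watching A especially. Take the lowest at which all three show strong, comparable attraction, and commit to it before assaying DA. If A already behaves normally at your intended dose, you can keep that dose.

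3. Assay the four genotypes side by side, using about 20 plates per genotype and 50 larvae per plate. Calculate each plate's preference as (O − S)/(O + S), where O and S are the odor and solvent zone counts.

4. Fit a two-way ANOVA with driver presence, TNT form and their interaction. Post-hoc tests must place DA below both DI and A. Estimate the effect of silencing as (DA − DI) − (A − I), with a confidence interval.

5. Verify that active TNT under an unrelated driver spares attraction. If a suitable receptor mutant is available, use it for confirmation without TNT.

Should A perform as poorly as DA, the experiment has not demonstrated a role for your neurons. Should DA fall below both controls, state the requirement for that concentration only, because equally attractive doses may act through different pathways.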